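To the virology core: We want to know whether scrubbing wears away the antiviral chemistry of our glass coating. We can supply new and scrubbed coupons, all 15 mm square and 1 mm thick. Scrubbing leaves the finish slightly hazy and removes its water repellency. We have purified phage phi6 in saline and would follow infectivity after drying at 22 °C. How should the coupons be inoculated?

Reply: Your treatment changes how far a liquid spreads, as well as the property you want to test. Whenever a fixed amount settles over unequal areas, the samples start with unequal local doses.

A drop will bead on your new coating and flatten on the scrubbed one. Dense virus deposits stay infectious longer, so the scrubbed coupons would get a head start toward the detection limit. That could hide lost activity and let you pass a coating that wears out.

Survival depends strongly on infectious units per area actually wetted, so that is what we should equalise. We will put the same dose and volume over the same marked area, checking that the liquid neither retracts nor escapes. If it pulls back on the new finish, we will photograph 2 µL drops beside a scale and set each concentration to target density × footprint / drop volume, reporting the unequal doses and drying times. We suggest 10⁴ units/mm², provided that starts several logs above detection, plus a tenfold lower series on both finishes to measure what density alone does.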